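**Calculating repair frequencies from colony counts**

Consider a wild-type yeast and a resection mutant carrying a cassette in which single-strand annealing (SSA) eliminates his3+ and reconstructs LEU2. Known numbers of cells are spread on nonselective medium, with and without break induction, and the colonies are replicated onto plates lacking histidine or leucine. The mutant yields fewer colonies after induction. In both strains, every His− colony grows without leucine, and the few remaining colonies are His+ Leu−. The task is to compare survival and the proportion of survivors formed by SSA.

Begin by looking at which classes are present. Replica scoring can undercount SSA when colonies lose the first marker but fail to show the second, because some may hold a correctly rebuilt gene. Such double negatives require junction sequencing. Here every His− colony is Leu+, so that class is empty and ordinary counting is appropriate.

1. Express each colony count per cell plated.
2. Divide the induced total by the uninduced total to obtain survival.
3. Subtract the uninduced His− Leu+ frequency from both the induced His− Leu+ frequency and the induced total. This removes cells that had recombined beforehand.
4. Divide the corrected His− Leu+ frequency by the corrected total to obtain the SSA proportion.
5. Repeat for independent cultures, and report each strain's mean and spread.

List the His+ Leu− colonies as having retained the marker. Present survival beside the SSA proportion, since a mutant may survive the break poorly even though nearly all its survivors used SSA. No colonies need reclassifying.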